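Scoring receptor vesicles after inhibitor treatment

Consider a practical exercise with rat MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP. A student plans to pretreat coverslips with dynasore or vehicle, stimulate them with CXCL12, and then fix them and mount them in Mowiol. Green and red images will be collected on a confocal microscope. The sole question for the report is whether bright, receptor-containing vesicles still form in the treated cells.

Ordinary intensity images are sufficient for this exercise. In cells prepared this way, dynasore treatment adds diffuse fluorescence to both channels. That is a serious problem when donor lifetime is converted into FRET efficiency, because the apparent lifetime drops to about a third of normal and suggests a very strong interaction. The student, however, is asking only whether bright spots are present, and the vesicles remain clearly visible above the glow.

Follow the usual procedure.

1. Prepare vehicle and dynasore coverslips, each with and without CXCL12. Match the solvent concentration, stimulation time and processing.

2. Set the laser power and detector gain so that the brightest vesicles do not saturate. Keep these settings for every coverslip.

3. Choose cells with comparable receptor expression, without regard to whether they contain vesicles. Sample several fields from each coverslip.

4. Collect a z-stack through each cell in both colours. Use neighbouring slices to help distinguish spots in the cytoplasm from folds or patches at the surface.

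5. Define a vesicle before scoring begins, for example as a compact intracellular spot that is distinctly brighter than its immediate surroundings. Conceal the treatment labels and apply the same definition throughout.

6. Record the number of vesicles per cell and the proportion of cells containing them. Repeat with independent cultures and summarise each repeat separately.

The stimulated vehicle sample shows the normal response, while the unstimulated samples show how many vesicles are present without added ligand. Vesicles can still appear under dynasore, so their presence should not be dismissed as an imaging fault. A ligand-dependent increase in treated cells indicates that the treatment has not fully prevented their formation.

The student should proceed with dynasore as planned and answer the question directly from the vesicle counts.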